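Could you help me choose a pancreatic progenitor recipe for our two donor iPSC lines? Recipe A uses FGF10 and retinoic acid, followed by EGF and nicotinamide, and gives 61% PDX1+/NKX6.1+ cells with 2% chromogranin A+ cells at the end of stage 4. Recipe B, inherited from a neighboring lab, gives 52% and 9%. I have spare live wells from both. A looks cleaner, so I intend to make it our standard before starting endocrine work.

Those numbers cannot rank the recipes. A lacks BMP inhibition, so its double-positive cells may also express intestinal genes, a state that can accompany very poor C-peptide induction. Having fewer chromogranin A+ cells does not make it the safer choice.

1. Stain both cultures for PDX1, NKX6.1 and CDX2 in one panel, with definitive endoderm as the negative control.
2. Gate on PDX1+/NKX6.1+ cells and record the percentage expressing CDX2. Whole-culture CDX2 misleads because good batches can contain it in NKX6.1-negative cells.
3. If A scores high, add an arm with 50 ng/mL Noggin from stage 2 through stage 4. Look for reduced CDX2 with preserved double-positivity in each donor, since early Noggin can cost progenitors.
4. Put all arms through identical endocrine induction. Read NEUROD1 and NKX2.2 around day three, then choose on C-peptide+/NKX6.1+ yield.

Keep that last step even if CDX2 falls. LDN193189 confined to stage 2 can produce the same reassuring stain as sustained Noggin without the endocrine benefit. Evidence for the rescue is limited, so let each donor's output decide.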